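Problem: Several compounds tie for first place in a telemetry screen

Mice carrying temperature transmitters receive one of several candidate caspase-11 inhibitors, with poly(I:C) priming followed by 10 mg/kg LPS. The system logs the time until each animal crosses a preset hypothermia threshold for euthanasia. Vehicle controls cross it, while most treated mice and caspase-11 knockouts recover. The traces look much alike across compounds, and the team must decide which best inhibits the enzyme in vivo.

Fix: Raise the challenge to the lowest LPS dose at which primed *Tlr4*−/− mice reliably reach your humane endpoint. Poly(I:C) induces caspase-11 without TLR4, but fatal shock at moderate doses can still need the receptor. A screen tuned for good recovery of caspase-11 knockouts may therefore reward TLR4 blockers too, however precisely it logs temperature.

To find the dose, test a narrow range around 25 mg/kg of ultrapure LPS in wild-type mice and both knockout lines. This value comes from a single colony and may move with your animals and lot. Dilute in PBS, because the insulin in Opti-MEM promotes a hypoglycemic shock that also requires TLR4. Keep recording past 48 hours, since *Tlr4*−/− animals decline slowly.

Check that *Casp11*−/− mice retain an advantage, but expect only about one in four to recover. Do not ease the challenge to improve that fraction. If no dose satisfies both requirements, this endpoint cannot isolate caspase-11.

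Retest the candidates against vehicle in wild-type and *Tlr4*−/− mice. Advance those that protect both and also inhibit the purified enzyme.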